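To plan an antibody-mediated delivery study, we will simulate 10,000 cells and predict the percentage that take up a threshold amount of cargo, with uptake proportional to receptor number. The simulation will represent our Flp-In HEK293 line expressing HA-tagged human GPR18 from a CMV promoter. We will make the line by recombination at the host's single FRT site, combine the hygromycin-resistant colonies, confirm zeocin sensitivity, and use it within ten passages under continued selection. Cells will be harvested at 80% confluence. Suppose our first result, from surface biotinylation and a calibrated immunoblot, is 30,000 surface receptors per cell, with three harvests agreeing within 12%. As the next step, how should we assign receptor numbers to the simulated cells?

Your immunoblot gives 30,000 surface receptors per cell, averaged over everything in the lysate. Because the cells share one integration site and the harvests agree, it seems natural to give each simulated cell 30,000, perhaps with 12% scatter.

But consider what you are predicting. If the threshold requires 40,000 receptors, that model says almost no cells succeed. A population with half its cells at 10,000 and half at 50,000 gives the same blot, yet half succeed. The 12% describes how reproducible the average is, and says nothing about differences between cells.

So a failed prediction would most likely trace back to the spread. Does the way you made the line keep that spread small? Recombination at one FRT site removes most positional variation, so pooling colonies is reasonable. Zeocin sensitivity supports correct targeting, although it cannot exclude extra insertions. Limited passaging and consistent confluence should restrain drift, and I would not pursue any of these further.

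However, genetically identical cells still differ. CMV transcription fluctuates and can become partly silenced, while cell size, cycle stage and receptor trafficking all alter surface abundance. Hygromycin does not prevent this, because resistance is driven by a separate promoter. I would expect a skewed distribution spanning severalfold, possibly with a dim subpopulation. Choosing a lognormal curve now would merely replace the missing measurement with a guessed width.

Before assigning numbers, run flow cytometry on live, unpermeabilised single cells harvested at 80% confluence, using saturating anti-HA against the tag, which must face outward. Stain in the cold to limit internalisation, and include the parental host to establish background. Then draw your 10,000 values from the background-corrected distribution, keeping the dim cells and scaling its arithmetic mean to 30,000. I am very sure the blot alone cannot supply your percentage, and fairly sure the true spread will be much wider than 12%, though its shape remains to be measured.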